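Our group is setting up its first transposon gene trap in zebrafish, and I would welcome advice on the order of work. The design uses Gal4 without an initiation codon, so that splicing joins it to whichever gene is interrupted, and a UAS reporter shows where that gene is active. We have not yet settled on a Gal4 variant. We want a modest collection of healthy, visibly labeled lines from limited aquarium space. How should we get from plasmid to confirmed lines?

The usual choice is attenuated Gal4-FF, to avoid Gal4-VP16 toxicity, but in this design it can cost you the whole screen. A weak activator fused to another protein and expressed at native levels is probably too faint to detect. Meanwhile, overt toxicity has not been evident with Gal4-VP16 fusions. Build with Gal4-VP16.

That advice rests on one backbone, so run any weaker candidate beside it before filling tanks. Give embryos about 25 pg of plasmid, either alone or with 25 pg of transposase mRNA, and photograph them on day three at matched exposure. Plasmid alone should give no signal. Transposase should produce labeled cells in almost every embryo and strong or widespread labeling in 20–30%. If a candidate looks dimmer, redesign it, because extra founders may not rescue it.

Grow the brightest 20–30%, allowing around seven founders per line with Gal4-VP16. Mate them to a UAS tester of another color, and keep patterns that show both reporters. Finally, use inverse PCR or 5′ RACE to identify each insertion, and confirm an in-frame fusion linked to fluorescence.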